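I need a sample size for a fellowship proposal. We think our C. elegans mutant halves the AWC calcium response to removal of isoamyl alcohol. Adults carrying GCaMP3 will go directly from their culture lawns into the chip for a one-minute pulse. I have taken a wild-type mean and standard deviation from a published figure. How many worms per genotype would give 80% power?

Your calculation assumes a wild-type response that your protocol probably won't produce. Straight off food, wild-type adults should average about zero after odor removal, leaving nothing for a mutation to halve. More animals cannot repair that.

Get your inputs from a pilot instead. Using food-free plates, stimulate separate wild-type groups 0, 15, 30, 60 and 120 minutes after they leave food, with at least ten per group and matched buffer-only controls. Other laboratories have had mixed results, so confirm here that your fed animals really are flat. Choose the earliest time with dependable responses and use it for both genotypes, including time in the chip.

Measure peak (F − F₀)/F₀ from a fixed baseline. Let δ be half the difference between the mean odor and buffer peaks, and σ the standard deviation of odor peaks between animals. For 80% power at a two-sided 5% level, you need approximately n = 16σ²/δ² per group, and no fewer than ten.

Budget for both genotypes fed and starved. Loss of CMK-1, for example, permits responses in either state, which a fed-only design could misread as heightened sensitivity.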